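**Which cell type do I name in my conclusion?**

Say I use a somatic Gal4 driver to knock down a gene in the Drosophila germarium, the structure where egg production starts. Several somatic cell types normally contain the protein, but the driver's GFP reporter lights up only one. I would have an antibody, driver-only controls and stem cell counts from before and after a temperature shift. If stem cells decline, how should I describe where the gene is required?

**Best answer:** Let antibody staining decide. In the germarium, c587-Gal4 RNAi against piwi or Yb depletes cap cells that its GFP leaves unmarked. Your driver and target need their own check, because similar hidden depletion would have you naming too few cells.

Stain knockdowns and controls before and after the shift. Identify cells independently of Gal4, and compare like with like, ensuring controls stain well above background. Count a drop at either time. If just one type loses protein, name it. If several do, write that one or more of them requires the gene.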